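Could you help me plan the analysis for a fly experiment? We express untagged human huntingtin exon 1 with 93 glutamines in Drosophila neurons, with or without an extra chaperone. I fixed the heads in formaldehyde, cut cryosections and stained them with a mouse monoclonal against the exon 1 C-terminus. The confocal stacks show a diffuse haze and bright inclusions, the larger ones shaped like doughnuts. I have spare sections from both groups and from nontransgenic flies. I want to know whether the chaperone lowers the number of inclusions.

Before counting, stain the spare sections for a second epitope. C-terminal antibodies tend to label diffuse protein and inclusion rims, while another clone can fill the same doughnuts. Your present stain may miss inclusions, and if the chaperone changes which epitopes are available, that could look like a change in number.

1. Confirm your clone's exact epitope. Pair it with an antibody against the pure proline repeats, raised in another host species. Keep both, because proline-repeat antibodies can label interiors but show diffuse protein poorly and miss some inclusions themselves.
2. Try several proline-repeat clones on your sections. Clones sharing an epitope can behave differently with glutamine length and tissue, so one failure tells you little.
3. Apply the pair together to both groups and the nontransgenic controls, using species-specific secondaries. Leave out epitope retrieval, which may alter the differences you need to see.
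4. Image all groups with matched settings, and plot both channels along lines through inclusion centers.
5. Count every inclusion visible in either channel. Score it as ringed, filled or unlabeled for each antibody, then compare totals and categories between groups.

If one antibody fills the other's doughnuts, the cores are unlikely to exclude antibodies in general. Report that rim and interior differ in epitope availability. If every clone gives rings, you cannot yet separate poor penetration from masking or epitope loss. A fluorescently tagged line could show protein in the center, but would not show whether antibodies get there.

Do not convert brightness into protein amount or take it as evidence of a particular fold. Closely spaced epitopes probably let both antibody arms bind, which favors aggregates.

These tendencies rest on largely qualitative imaging of cultured cells and mouse tissue, and the size of the undercount is unknown. Tally the inclusions seen only in the new channel to learn what it adds in flies.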